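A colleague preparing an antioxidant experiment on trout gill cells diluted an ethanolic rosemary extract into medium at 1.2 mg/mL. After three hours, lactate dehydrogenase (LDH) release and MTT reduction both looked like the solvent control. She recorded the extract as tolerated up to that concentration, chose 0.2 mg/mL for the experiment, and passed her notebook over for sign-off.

Writing "tolerated up to" could approve a harmful dose. An extract can look harmless where it precipitates yet rupture membranes when four to eight times more dilute, even with normal early MTT readings. How often this happens is unknown.

She should measure three-hour LDH release across doublings from 0.025 to 1.6 mg/mL, including 0.2, with equal ethanol throughout. Taking vehicle as 0% and complete lysis as 100%, she should reject the lowest dose exceeding 10% and everything above it. Spinning cell-free mixtures will reveal precipitation if proportionally more absorbance disappears at higher doses.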